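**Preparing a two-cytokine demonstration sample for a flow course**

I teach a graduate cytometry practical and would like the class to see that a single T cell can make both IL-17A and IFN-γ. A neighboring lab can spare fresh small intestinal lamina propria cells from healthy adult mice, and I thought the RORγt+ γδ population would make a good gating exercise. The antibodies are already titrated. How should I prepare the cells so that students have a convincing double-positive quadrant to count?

**Best answer**

Get some mouse IL-23, because filling that quadrant depends on priming. A standard PMA/ionomycin cocktail will leave it almost empty. IL-12 is the tempting addition for IFN-γ, but in this population its weakness is precisely the double positives. Single producers come out about the same with either cytokine.

Allow 6.5 hours in complete medium at 37°C. For the first 3 hours, add only IL-23 at 40 ng/mL. For the remaining 3.5 hours, supplement with PMA at 50 ng/mL, ionomycin at 750 ng/mL and monensin as GolgiStop at 1 µL/mL. Wash in cold PBS, then do viability, surface and intracellular staining, including RORγt and both cytokines.

Also hand out a monensin-only tube and an unprimed PMA/ionomycin/monensin tube. Have students report both IFN-γ+ quadrants as percentages of live RORγt+ γδ T cells, sum them and subtract the monensin-only background.

Rehearse once with a parallel IL-12 well (20 ng/mL), since the size of IL-23's advantage is not firmly established. Stick with gut cells, too, as their lymph node counterparts mostly lack the Tbet this response requires.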